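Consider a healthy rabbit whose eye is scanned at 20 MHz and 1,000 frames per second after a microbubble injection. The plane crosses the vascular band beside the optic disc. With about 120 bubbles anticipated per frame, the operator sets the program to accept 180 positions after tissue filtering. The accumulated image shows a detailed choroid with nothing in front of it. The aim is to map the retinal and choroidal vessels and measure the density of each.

A peak's brightness does not establish that it is a bubble. Residual tissue and noise also produce peaks, and some outshine real bubbles in small vessels.

Let B be the number of bubbles brighter than a given retinal bubble, and F the number of false peaks brighter than it. If the program keeps the strongest N peaks, that bubble survives only when B + F < N. Choosing N above the expected bubble count ignores F. Whenever B + F reaches N for most retinal bubbles, their tracks cannot form, although the choroid still looks excellent.

This crowding model is inferred and has little direct testing, but it gives a check. Remove N and hold everything else constant. If organized retinal vessels appear above the vitreous background, processing caused their absence. Do this before questioning the animal or the scan.

Removing N also accepts more false peaks, so the resulting density is unreliable. It follows that measurement requires reducing false peaks before localization.

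1. Motion spreads tissue signal, so register frames by phase correlation.
2. Tissue dominates the leading singular components, so decompose about 800 frames and remove components up to the first inflection of the singular value curve.
3. Residual tissue varies slowly, so high-pass near 50 Hz if needed. The Doppler relation v = c × cutoff / (2 × transmit frequency), with c = 1,540 m/s, implies losing axial speeds below about 1.9 mm/s. Reduce the cutoff for slower flow.
4. The vitreous has no vessels, so subtract its intensity standard deviation from the dataset, provided its noise is representative.
5. Opposite flows have opposite temporal frequency signs, so process each sign separately.
6. Bubbles act as points, so localize with a Gaussian kernel, trying 3 × 3 pixels first and leaving counts unrestricted.
7. Real bubbles persist, so link by optimal assignment and require 10 consecutive frames.

Measure each layer's vessel area fraction when the layers are distinct, counts are credible and the vitreous is nearly empty. A retina that remains absent is reported as not reconstructed with these settings.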